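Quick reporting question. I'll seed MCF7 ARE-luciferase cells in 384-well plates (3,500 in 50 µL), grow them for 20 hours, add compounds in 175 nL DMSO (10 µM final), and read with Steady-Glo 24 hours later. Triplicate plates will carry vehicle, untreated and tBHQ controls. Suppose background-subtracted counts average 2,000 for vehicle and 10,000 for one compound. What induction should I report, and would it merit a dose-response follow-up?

Report fivefold induction over vehicle at 10 µM after 24 hours, and yes, that merits a dose-response follow-up.

The background is already subtracted, so it's simply 10,000 divided by 2,000. I'd calculate that ratio against each plate's own vehicle wells, then give the mean and spread across the three plates, with the tBHQ induction alongside for scale.

Could the solvent be contributing? Adding 175 nL to 50 µL gives about 0.35% DMSO, which MCF7 cells generally tolerate for a day. The vehicle wells get the same amount, so any small effect is already in your denominator, and the untreated wells will show its size.

I also wonder about cell number, since you're measuring total light per well. But MCF7 cells take roughly a day or more to double, so extra growth couldn't produce five times the vehicle signal in 24 hours. If the compound killed some cells, that would lower the counts and make you underestimate the induction per cell.

A fivefold rise is well beyond ordinary well-to-well scatter and comfortably above the twofold level commonly used to call activity in this kind of reporter. I'd run eight to ten concentrations in threefold steps down from about 30 µM, keeping DMSO constant, and report the concentration giving twofold induction together with the maximum response.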